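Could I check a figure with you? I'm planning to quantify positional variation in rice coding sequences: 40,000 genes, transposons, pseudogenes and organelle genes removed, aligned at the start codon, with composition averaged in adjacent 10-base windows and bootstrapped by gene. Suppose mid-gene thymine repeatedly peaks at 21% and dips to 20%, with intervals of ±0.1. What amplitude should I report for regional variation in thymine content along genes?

The obvious figure is one percentage point from peak to trough, or ±0.5, well outside your intervals. But I wonder about using 10-base windows on sequences aligned in frame. Each holds three codons' worth of bases plus one extra, and that extra base cycles through the first, second and third codon positions in successive windows.

Is that enough to matter? Thymine differs substantially between codon positions, being especially common at the second because of hydrophobic amino acids. A gap of roughly 10 points between positions, divided across 10 bases, gives a one-point ripple repeating every 30 bases. That is the size of your whole signal. Bootstrapping would preserve it because every gene shares the same frame.

Recompute with 9- or 12-base windows, or plot the three codon positions separately, and measure whatever variation remains. I wouldn't report the one point as regional variation. It is most likely codon periodicity aliased by the window, and the true mid-gene amplitude may be close to zero.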